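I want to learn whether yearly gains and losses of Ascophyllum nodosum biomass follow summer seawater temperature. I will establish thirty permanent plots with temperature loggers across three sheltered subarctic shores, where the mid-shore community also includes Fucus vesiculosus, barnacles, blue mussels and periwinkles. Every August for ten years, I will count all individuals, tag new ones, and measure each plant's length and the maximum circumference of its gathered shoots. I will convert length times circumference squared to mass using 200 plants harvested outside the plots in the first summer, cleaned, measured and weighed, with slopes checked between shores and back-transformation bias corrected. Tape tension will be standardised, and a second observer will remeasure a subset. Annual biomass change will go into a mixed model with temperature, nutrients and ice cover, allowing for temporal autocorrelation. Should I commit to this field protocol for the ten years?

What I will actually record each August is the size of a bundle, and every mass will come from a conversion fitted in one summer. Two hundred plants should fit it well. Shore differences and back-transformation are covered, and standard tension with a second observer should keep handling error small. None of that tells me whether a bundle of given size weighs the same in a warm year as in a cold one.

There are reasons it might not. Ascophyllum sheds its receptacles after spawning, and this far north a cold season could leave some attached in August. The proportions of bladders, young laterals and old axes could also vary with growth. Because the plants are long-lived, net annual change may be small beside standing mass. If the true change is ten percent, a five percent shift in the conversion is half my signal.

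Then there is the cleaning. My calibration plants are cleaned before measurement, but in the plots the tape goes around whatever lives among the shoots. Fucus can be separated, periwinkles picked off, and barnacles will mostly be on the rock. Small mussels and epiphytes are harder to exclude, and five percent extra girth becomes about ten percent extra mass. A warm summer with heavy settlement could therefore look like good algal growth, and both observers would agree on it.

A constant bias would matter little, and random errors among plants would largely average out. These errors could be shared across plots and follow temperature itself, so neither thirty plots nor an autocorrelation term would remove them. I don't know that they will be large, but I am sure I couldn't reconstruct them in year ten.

Could I even gather the shoots after a heavy settlement? Mussels attach by byssus threads, which could bind shoots within and between plants. Freeing one individual's bundle might then tear it, and next August I would record my own damage as a natural loss. No conversion, however often refitted, would put that tissue back. With a risk of inflated girth if I leave the mussels and breakage if I remove them, I need a measurement that does not involve gathering the canopy.

The base offers one, since its girth reflects the number and thickness of the main shoots and should depend little on receptacles, bladders or canopy epiphytes. It will probably predict individual mass less precisely, so I will draw conclusions from plot totals.

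I will commit to the plots and census, but use length and basal circumference from the outset, with the tape at one fixed height just above the holdfast. I will take those same measurements on the 200 calibration plants while they are still attached, then harvest, clean and weigh them to fit the conversion.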